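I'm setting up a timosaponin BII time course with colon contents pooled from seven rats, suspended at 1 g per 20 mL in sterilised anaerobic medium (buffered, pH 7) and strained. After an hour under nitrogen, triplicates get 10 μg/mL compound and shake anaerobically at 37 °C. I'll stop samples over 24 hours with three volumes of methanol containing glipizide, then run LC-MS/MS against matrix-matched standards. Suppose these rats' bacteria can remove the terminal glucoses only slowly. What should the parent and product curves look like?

I start from what this kind of incubation assumes: that the compound is stable without bacteria, dissolves in the medium and survives the quench. Timosaponin BII is a fairly water-soluble furostanol saponin, so 10 μg/mL, about 11 μM, should dissolve easily. Its less routine feature is a C-22 hemiketal.

Could the medium alone degrade it? Glycoside hydrolysis and dehydration at C-22 generally need acid or heat. To mimic even slow metabolism, they would have to remove perhaps a tenth of the parent in a day, which I think unlikely at pH 7 and 37 °C. Fermentation of such dilute contents should not overwhelm the buffer. A sterile-medium sample at 24 hours would confirm this, but I expect it to be essentially unchanged.

I also wonder about methanol, which can convert furostanols to their 22-O-methyl ethers. That exchange is reversible and should be limited in a cold, neutral, aqueous extract. Standards handled the same way will largely compensate, so it should not create a trend with incubation time.

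The products are less soluble and may stick to debris, but adding three volumes of methanol to well-mixed whole suspension should recover most of them.

I therefore expect a gradual, roughly exponential fall in BII, with a substantial amount left at 24 hours if cleavage is as slow as supposed. Removing the C-26 glucose allows ring closure to timosaponin AIII, which should rise slowly, possibly alongside the furostanol that has lost only the outer glucose of the C-3 chain. These first products should still be rising or levelling off at the end, with no sharp early peak. Timosaponin AI, lacking both glucoses, should appear later and stay low, with little or no sarsasapogenin. In molar units, the products together should roughly match the parent lost, and I would attribute that conversion to the gut bacteria.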